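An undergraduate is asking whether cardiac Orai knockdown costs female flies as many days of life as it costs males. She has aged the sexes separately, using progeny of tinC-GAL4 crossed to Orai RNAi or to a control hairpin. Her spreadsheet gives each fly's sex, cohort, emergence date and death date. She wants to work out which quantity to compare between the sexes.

Deaths reflect every tissue that a knockdown harms. Write the observed deficit as D = H + W, where W represents days lost through wing damage and H is the remainder. With 4xhand-GAL4, Orai knockdown harms wings, probably via the wing hearts, so isolating H requires removing all groups' wings at eclosion. Her driver is tinC-GAL4, which spares wings, so W vanishes and D = H. She can therefore use her intact flies, subtract the knockdown Kaplan–Meier median from the control median for each sex and cohort, and compare those differences.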